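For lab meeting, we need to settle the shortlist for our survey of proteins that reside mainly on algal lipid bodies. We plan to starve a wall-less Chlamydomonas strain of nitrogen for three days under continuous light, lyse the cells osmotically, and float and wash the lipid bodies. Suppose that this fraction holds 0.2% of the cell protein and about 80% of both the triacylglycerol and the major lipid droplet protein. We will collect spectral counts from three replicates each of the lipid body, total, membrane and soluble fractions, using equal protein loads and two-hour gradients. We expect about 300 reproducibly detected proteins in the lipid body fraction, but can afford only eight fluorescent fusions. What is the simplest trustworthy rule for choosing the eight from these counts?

Why not take the eight highest counts in the lipid body fraction? Abundant chloroplast or ER proteins could win through slight carryover, so I need a comparison with the rest of the cell.

Would fivefold or tenfold enrichment do? Equal loading greatly magnifies this tiny fraction. A protein confined to lipid bodies should be enriched about 0.80/0.002 = 400-fold over total, and one with half its molecules there about 200-fold. Tenfold enrichment corresponds to only 10/400 = 2.5% on lipid bodies. Such a cutoff could pass proteins that live almost entirely elsewhere.

Is poor recovery distorting that scale? Probably not much, since both triacylglycerol and the major droplet protein are recovered at 80%, although washing could strip loosely bound residents.

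Can I simply demand 200-fold, or absence from the other fractions? A protein with 20 pooled lipid body counts would give an expected 20/200 = 0.1 total counts at that threshold, but only 20/10 = 2 at tenfold enrichment. Either could yield zero. Zero is compatible with a true mean of about three, so even approaching proof would take 200 × 3 = 600 lipid body counts. The membrane and soluble runs help expose other homes, but face similar detection limits.

What can the counts support, then? They can favor proteins seen so often on lipid bodies that their scarcity elsewhere means something. Spectral counts saturate, so I would treat the ratios as rankings.

Which rule would I use? Among proteins found in all three lipid body replicates, I would sum counts across replicates and rank by lipid body counts divided by three plus the highest count among the total, membrane and soluble fractions. The added three stops sparse zeros from winning. I would take the top eight, skipping the major droplet protein but checking that it ranks near the top.

I am fairly confident this will favor abundant true residents, but some may be co-floating plastid proteins, and "mainly on lipid bodies" must await the fusions.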